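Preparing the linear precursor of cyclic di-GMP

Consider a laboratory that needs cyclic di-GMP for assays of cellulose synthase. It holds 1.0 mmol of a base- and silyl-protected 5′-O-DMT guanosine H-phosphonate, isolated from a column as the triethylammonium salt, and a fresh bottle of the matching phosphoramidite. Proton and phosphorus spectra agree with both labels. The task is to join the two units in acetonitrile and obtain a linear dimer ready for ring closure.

Most chemists would first detritylate with dichloroacetic acid, quench with pyridine and couple the dried residue. That is the correct choice here.

Difficulty arises when an H-phosphonate has been isolated as its triethylammonium salt after detritylation. The acid step then looks unnecessary, and omitting it can leave a solid that scarcely dissolves in acetonitrile, whatever activator is chosen. The present material still carries its DMT group. It receives acid and pyridine in the normal course of the synthesis, so no additional treatment is called for.

1. Dissolve the starting material in 12 mL of dichloromethane and add 0.18 mL of water. Introduce 12 mL of 6% dichloroacetic acid in dichloromethane and stir for 10 minutes. The other protecting groups must be stable to these conditions.
2. Quench with 1.45 mL of pyridine, or about 18 mmol.
3. Concentrate the mixture and dry it by three evaporations from anhydrous acetonitrile. Carry it forward crude. Washing or chromatography could remove pyridinium dichloroacetate, which is thought to promote the coupling.
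4. Add 2.5 mL of anhydrous acetonitrile and confirm that the residue dissolves.
5. Introduce 1.3 mmol of phosphoramidite in enough acetonitrile to give about 10 mL in total. Stir at room temperature for 10 minutes without a separate activator.
6. Examine an aliquot by phosphorus NMR. The new phosphite triester should appear around 140 ppm, while the H-phosphonate remains around 0–6 ppm.
7. Add 3 mmol of tert-butyl hydroperoxide and allow 30 minutes for oxidation. The customary quench and detritylation then furnish the dimer for cyclization.

The yield will depend on the particular building blocks, so the spectrum taken before oxidation is the most useful early check that the standard sequence is working.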